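A frog biologist naturally assumes that larvae given no food live on yolk alone. Yet in clean-looking water they can fill their guts, possibly with microbes or debris, which may inflate their apparent growth from yolk.

Likewise, a bacterial metabolic mutant can support mosquito larvae as well as its parent does, probably because a heavy inoculum brings ready-made nutrients. In both cases, something supposedly withheld may arrive by another route.

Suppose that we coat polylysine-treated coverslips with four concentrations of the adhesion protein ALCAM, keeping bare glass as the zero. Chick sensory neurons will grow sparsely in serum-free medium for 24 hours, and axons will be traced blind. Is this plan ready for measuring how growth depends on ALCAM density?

The zero is defined only by what we omit, and an unnoticed supply would shrink every contrast with it.

| Case | Withheld | Possible supply |
|---|---|---|
| Frogs | Food | Debris |
| Mosquitoes | Pathway products | Inoculum |
| Neurons | Adhesive coating | Shed proteins |

ALCAM could therefore look inactive. A smaller inoculum helps with mosquitoes, but these cultures are already sparse.

The plan is not ready. Glass can sustain attachment and axon growth within a day, apparently through shed proteins. Findings vary between labs, so check your bare coverslips. For the density series, passivate with polyethylene glycol (PEG), and tether ALCAM by a membrane-proximal His tag to gold dots spaced 30 to 140 nm apart. Confirm that PEG alone holds essentially no cells.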